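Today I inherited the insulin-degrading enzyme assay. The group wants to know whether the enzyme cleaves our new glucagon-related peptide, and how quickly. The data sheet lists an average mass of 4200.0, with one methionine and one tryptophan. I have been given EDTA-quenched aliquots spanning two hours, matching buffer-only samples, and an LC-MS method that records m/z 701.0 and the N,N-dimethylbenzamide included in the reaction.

What would a drop at 701.0 actually tell me? It would only show that less peptide has its original mass. Methionine and tryptophan can both take up oxygen while the backbone stays whole. If close to half oxidized, which can happen on this timescale, I could report a half-life for something never cut.

I am tempted to subtract the buffer samples, but they lack the enzyme preparation, which might itself affect oxidation. That is not well established, so I need a direct measurement in each aliquot.

I will scan the earliest and latest samples first for fragments and heavier forms. At 6+, each oxygen adds about 2.67 to m/z, so I expect to add 703.7 and 706.3 to the method. The sulfoxide will probably elute early and need its own integration window.

My quantity is then R = (unmodified area + all oxidized areas)/standard area, plotted as 100 × R(t)/R(0). If it falls while fragments grow, I will fit a decay. If it holds, I need a known substrate cleaved in parallel before claiming resistance. The oxidized fraction gets its own column.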